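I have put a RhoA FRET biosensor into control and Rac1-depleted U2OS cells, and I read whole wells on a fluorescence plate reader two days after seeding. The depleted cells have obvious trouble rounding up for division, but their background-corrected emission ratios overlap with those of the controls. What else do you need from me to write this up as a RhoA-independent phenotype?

I need readings sorted by cell-cycle phase. A whole well averages cells just as a lysate does, so a premitotic RhoA increase could disappear. For both groups, prepare vehicle wells, double-thymidine G1/S wells, and G2 wells given about 9 µM RO-3306 for 16–20 hours. Read them while still blocked, before their mitotic timing can diverge, and confirm enrichment by staining DNA afterward. Compare depleted with control cells within each treatment on three independent days. G2 is the leading suspect, though on limited evidence, so inspect every condition.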